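Can something be present in a sample and still escape its assay?

HPPTCA, an adduct of cysteine and vitamin B6, gives little signal when plasma is labelled, acidified and chromatographed at once. Its peak grows for hours, probably because acid opens a ring and lets leftover label reach the sulfur.

The enzyme ACE2 is secreted well by insect cells but loses its purification tag during culture, probably by trimming it off itself. Little is captured, and expression seems to have failed.

Each method sees one molecular form, while continuing reactions move material into or out of it.

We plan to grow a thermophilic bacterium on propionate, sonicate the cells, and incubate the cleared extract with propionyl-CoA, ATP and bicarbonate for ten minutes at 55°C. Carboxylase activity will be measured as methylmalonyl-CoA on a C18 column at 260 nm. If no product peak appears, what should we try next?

Here too, a single form is measured in a mixture that can alter it, so the signal depends on timing.

| Case | Visible form | Unseen form | Effect of time |
|---|---|---|---|
| Plasma | Labelled adduct | Unlabelled adduct | Signal gained |
| ACE2 | Tagged protein | Trimmed protein | Signal lost |
| Extract | Methylmalonyl-CoA | Methylmalonate | Signal lost |

Waiting rescues only the plasma assay. Ours may read zero despite a working carboxylase, because in hot crude extract the thioester can hydrolyze faster than it builds up. No further metabolism is needed, so succinate may be missing too.

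Look first for the product's own free acid. Repeat with 40 mM [¹³C]bicarbonate, sampling at 0, 5 and 10 minutes. Dry, derivatize with MTBSTFA, and follow [¹³C]methylmalonate by GC-MS at m/z 290, subtracting the natural contribution of about 24% of m/z 289. The remainder should grow with time and require ATP and propionyl-CoA.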